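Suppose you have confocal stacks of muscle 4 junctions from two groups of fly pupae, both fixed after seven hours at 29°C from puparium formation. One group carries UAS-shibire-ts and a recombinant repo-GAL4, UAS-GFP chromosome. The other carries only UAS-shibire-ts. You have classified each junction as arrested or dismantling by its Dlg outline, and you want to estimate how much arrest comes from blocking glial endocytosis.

The usual subtraction of these groups confounds shibire with the driver. Let u be UAS-only arrest, d the increase from the driver chromosome, and s the further increase from shibire. Experimental arrest is E = u + d + s, so E − u = d + s. For repo-GAL4, d can reach one-half or more, though evidence is limited and stocks may differ. Isolating s requires measuring driver-only arrest, D, so cross that same recombinant to the background strain alongside the other crosses from the outset. Report E − max(D, u), with an interval clustered by animal.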